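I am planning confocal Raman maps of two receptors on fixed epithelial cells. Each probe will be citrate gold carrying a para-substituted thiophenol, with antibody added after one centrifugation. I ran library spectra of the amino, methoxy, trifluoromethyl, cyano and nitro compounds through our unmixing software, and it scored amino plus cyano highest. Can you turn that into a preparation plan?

The usual practice is to take the pair that unmixes best, but that score ignores whether the probes can be made. Citrate gold depends on electrostatic repulsion, and an electron-donating thiophenol leaves too little charge to maintain it. Your amino probe will probably precipitate before it sees antibody, despite its polar group.

Start instead from Hammett σp values, where more positive means better charge retention. Remove amino (−0.66) and methoxy (−0.27), and give the software only nitro (0.78), cyano (0.66) and trifluoromethyl (0.54). I would map nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹.

Make the probes fresh, using about 4 µM thiol for five minutes in 2 mM borate at pH 8.5. Spin and resuspend them alongside an uncoated aliquot. Conjugate only those that remain red and retain the aliquot's plasmon absorbance, which lies near 539 nm for 60 nm gold.

The constants give a ranking with limited experimental backing, so run this comparison on a small portion first, particularly if your particles are another size.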